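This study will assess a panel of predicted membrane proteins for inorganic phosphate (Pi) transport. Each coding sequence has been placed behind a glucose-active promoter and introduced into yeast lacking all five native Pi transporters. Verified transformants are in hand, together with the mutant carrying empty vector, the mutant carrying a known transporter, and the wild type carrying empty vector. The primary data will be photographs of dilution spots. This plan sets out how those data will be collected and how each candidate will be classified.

A quick verdict from Pi-only plates could label weak transporters inactive. Those plates require the candidate to supply all of the cell's phosphorus, so modest uptake can look like none. We will therefore make no negative call without a matched series containing 1 mM glycerol-3-phosphate (G3P), which sustains the mutant while a small contribution becomes visible.

**Data collection.** Plates will contain phosphate-free yeast nitrogen base, ammonium sulfate, dropout mix, 2% glucose and 1.5% agarose at pH 5.8. Galactose will be excluded because it would activate any galactose-inducible PHO84 rescue plasmid. We will pour 0, 0.1, 1 and 10 mM KH₂PO₄, balanced with KCl, each with and without filter-sterilized G3P added after cooling.

Selective precultures containing 1 mM G3P will be grown to an OD₆₀₀ of 1, washed, starved of phosphorus for four hours and adjusted to 0.5. Every plate will receive 5 µL spots of tenfold dilutions, including all three controls. Incubation will be at 28°C, for about three days with G3P and up to six without.

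**Classification.** Because G3P also feeds the empty vector, all comparisons will be made within a plate, at the Pi levels that best separate the controls.

- Rescue on Pi alone will count as the strongest evidence.
- An advantage requiring both G3P and Pi will suggest weak activity.
- An advantage equally large on G3P alone will not count as evidence of Pi transport.
- No advantage in either series will be reported as no activity detected.

**Confirmation.** At least three biological replicates will be followed for about 28 hours in liquid containing 1 mM each of G3P and Pi. Both growth and total phosphorus per dry mass, measured in washed cells harvested at an OD₆₀₀ of 1, must exceed empty-vector values.

**Limits.** The supplement's benefit rests on few proteins, and its dose is unoptimized. Plate and liquid rankings may differ and will be reported separately. Proof of transport will require radiolabeled uptake.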